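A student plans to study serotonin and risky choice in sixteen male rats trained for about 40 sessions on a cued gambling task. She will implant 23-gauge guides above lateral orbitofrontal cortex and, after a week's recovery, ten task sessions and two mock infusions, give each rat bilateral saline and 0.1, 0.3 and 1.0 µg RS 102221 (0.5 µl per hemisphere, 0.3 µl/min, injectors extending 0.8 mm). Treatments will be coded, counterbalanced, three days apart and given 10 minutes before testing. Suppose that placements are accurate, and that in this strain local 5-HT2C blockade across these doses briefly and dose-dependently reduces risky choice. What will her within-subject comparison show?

The obvious expectation is that rats will choose the risky options less often after RS 102221 than after saline, with the smallest reduction at 0.1 µg and the largest at 1.0 µg.

Damage from the cannulae and infusions could conceivably interfere, since orbitofrontal cortex contributes to these decisions. To create or conceal a dose effect, however, that damage would have to differ systematically between treatments or disable the region being tested. Each rat carries the same implants in all four conditions, so any lasting surgical effect is also present in its saline score. The guides stop above the target, and recovery followed by ten sessions allows performance to settle before testing. Mock infusions accustom the rats to the procedure. Four slow infusions of 0.5 µl per side are a modest, routine burden, and saline involves the same insertion and volume. Any injury that accumulates follows session order, which counterbalancing spreads across doses. It might add a little variability, but it would not produce an orderly dose response. Three days between treatments also makes carryover of a brief drug effect unlikely.

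The straightforward expectation therefore holds. Her comparison should show a dose-dependent reduction in risky choice relative to each rat's own saline session, clearest at 1.0 µg, with choices returning to baseline between treatments, attributable to local 5-HT2C blockade.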